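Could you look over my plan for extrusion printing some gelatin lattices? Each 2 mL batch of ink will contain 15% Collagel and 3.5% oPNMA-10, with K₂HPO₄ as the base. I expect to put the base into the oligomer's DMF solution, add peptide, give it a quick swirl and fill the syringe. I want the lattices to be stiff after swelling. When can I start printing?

Reorder the ink preparation before you time anything. Your sequence weakens hand-cast gels of this composition, which is good reason to premix for printing too. Add 100 µL of 1.04 M K₂HPO₄ to 900 µL of 33.3% peptide and mix thoroughly for no less than 30 s, until any white precipitate has gone. Then mix in 1 mL of 7% oligomer and load the syringe. Expect a wait of around 12 minutes and a printing window of at least 70 minutes. Begin when a test strand keeps its shape.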